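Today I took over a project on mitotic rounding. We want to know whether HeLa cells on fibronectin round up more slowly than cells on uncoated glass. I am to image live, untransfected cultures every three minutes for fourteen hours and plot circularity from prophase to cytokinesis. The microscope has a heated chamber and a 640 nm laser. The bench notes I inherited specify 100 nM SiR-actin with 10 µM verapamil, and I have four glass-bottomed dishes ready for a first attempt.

My result depends on the perimeter, so I need a stain that leaves the cell edge alone. The inherited recipe may not. SiR-actin holds filaments tightly and stabilises them, and together with verapamil it can have HeLa cells blebbing inside an hour. Even alone, 100 nM can give blebs and aggregates by hour six, less than halfway through my movie.

Circularity is 4π × area / perimeter², so if blebs added 10% to the perimeter at the same area, it would drop by 17%. That is only arithmetic, but such a drop could pass for poor rounding.

I will therefore use SiR-XActin, whose binding is around 100 times weaker.

1. I will add it to the medium at 1 µM, the starting dose for dividing HeLa cells, and leave the verapamil out.
2. I will allow two hours at 37°C for labelling.
3. The dishes will go onto the microscope unwashed. Any fresh medium must carry the probe, or I will soon lose the signal.
4. My first run will be a sixteen-hour pilot, covering staining plus filming, with 1 µM, 0.5 µM and solvent alone on each surface. That means preparing two more dishes.
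5. I will take the lowest dose that outlines most cells visible in transmitted light, and use that same channel to compare circularity and blebbing with the solvent dishes. In far red, I will search for aggregates and thickened fibres.
6. I will accept brief polar blebs in anaphase. Blebbing all through rounding, or across many interphase cells, will make me suspect the stain, even if division runs on schedule.

I want my own check because the shape evidence is mostly descriptive, comes from the probe's makers and includes no measurement of the circularity bias. If stained and solvent-only cells agree, I can compare rounding on the two surfaces.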